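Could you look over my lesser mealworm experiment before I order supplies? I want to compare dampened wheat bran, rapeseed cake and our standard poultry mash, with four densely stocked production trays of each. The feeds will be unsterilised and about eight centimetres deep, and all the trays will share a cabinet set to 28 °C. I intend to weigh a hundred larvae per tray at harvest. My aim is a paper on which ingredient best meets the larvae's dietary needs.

The most useful addition is a probe thermometer. With black soldier flies, bran and rapeseed feeds heat up, and diets can differ internally by upwards of 20 °C before finishing at similar temperatures. Your species and depth may behave differently, but the cabinet setting cannot tell you.

Record each tray's core and edge, plus the cabinet air, daily from setup. Take sample weights too, and note where larvae cluster. Graph weight and temperature together.

If the diets' temperatures agree as closely as replicate trays do, analyse as intended. Otherwise, your weights reflect the ingredient and the environment it creates. Don't assume a hot tray is harmed, as warmth might even speed growth.

To separate the two, first try each diet with and without cooling, holding ration, moisture and density constant. Confirm that the cooled curves match, and count survivors. Improvement beyond tray-to-tray scatter implicates overheating, while persistently poor growth means heat alone is insufficient to explain it. This approach is unproven and may also shift pH and microbial breakdown.

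For this paper, report the combined effect and omit dietary rankings wherever the curves part.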